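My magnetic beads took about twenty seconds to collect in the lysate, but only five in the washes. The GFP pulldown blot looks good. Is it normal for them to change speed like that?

Yes, that's normal. Lysate is more viscous than wash buffer because of its protein, DNA and any glycerol, so the beads move through it more slowly. Twenty seconds is a perfectly ordinary collection time, and with a good blot there's nothing to fix.

Just give the lysate step about a minute on the magnet before removing the liquid, so the last few beads have time to collect.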